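Preparing molecules can change them in ways that nobody ordered. Biologists who make a protein in blood cell extract may receive it already carrying phosphates, courtesy of the extract's enzymes. These speed its conversion to a protected form, making it seem less degradable than it is.

Chemists who couple amino acid derivatives by heating them with base can get several spatial arrangements where they wanted one. The base probably plucks off protons, which then return on either side.

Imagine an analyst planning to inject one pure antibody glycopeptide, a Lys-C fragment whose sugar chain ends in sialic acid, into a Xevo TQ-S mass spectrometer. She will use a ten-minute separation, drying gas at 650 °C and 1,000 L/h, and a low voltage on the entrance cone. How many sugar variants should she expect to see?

Her molecule also faces vigorous treatment on its way to measurement, and such treatment can turn one species into several. She should be prepared for an extra variant lacking sialic acid, probably created as the spray dries. In a real sample, it would exaggerate the smaller form at its parent's expense.

On this instrument, sweeping the cone voltage can leave that damage unchanged and so conceal it. The effective controls are drying temperature, gas flow and, less powerfully, the spray capillary's voltage. She should vary them together, starting near 400 °C, 400 L/h and 3 kV, until the fragment's share is minimal and the signal still sufficient.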